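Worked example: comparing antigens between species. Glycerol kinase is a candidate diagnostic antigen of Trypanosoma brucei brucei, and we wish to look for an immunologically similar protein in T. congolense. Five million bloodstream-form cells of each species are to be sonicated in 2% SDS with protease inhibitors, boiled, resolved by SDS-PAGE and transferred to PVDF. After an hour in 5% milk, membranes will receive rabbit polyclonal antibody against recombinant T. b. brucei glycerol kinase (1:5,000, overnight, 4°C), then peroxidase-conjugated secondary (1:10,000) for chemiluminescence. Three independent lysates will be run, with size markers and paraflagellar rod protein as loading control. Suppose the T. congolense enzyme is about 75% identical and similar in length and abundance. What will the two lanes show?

Let's walk the protein through. Sonication in SDS opens the glycosomes, while inhibitors and boiling limit proteolysis. Boiling can aggregate membrane proteins, but this soluble enzyme should stay dissolved and bind PVDF normally. Milk troubles phosphoprotein and biotin detection, neither of which we use, and these lysates should add little peroxidase activity.

Denaturation does destroy folded epitopes, so will enough linear ones be shared? At 75% identity, with substitutions clustered and conserved stretches between them, a polyclonal should find several. It would have to depend almost entirely on divergent regions to give a blank lane.

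Could an unrelated protein fool us? Tubulin and variant surface glycoprotein are abundant and run nearby, but the rabbit received recombinant enzyme, and at 1:5,000 after blocking, stray binding should be weak beside the specific signal. Preabsorbing the antibody with recombinant enzyme would check any doubtful band.

We should see a main band at roughly 55 kDa in both lanes, probably somewhat fainter in T. congolense with comparable paraflagellar rod signals. That supports an immunologically similar protein, and a weaker band would reflect fewer shared epitopes without implying less enzyme.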